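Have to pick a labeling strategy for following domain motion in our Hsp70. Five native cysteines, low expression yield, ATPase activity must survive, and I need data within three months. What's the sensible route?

I'd use maleimide labeling of an engineered cysteine pair, removing only the native cysteines that actually react. Replacing all five risks the ATPase, and unnatural amino acids would cut your yield further.

In the first week, expose wild type to dye maleimide under your intended labeling conditions, in both ATP and ADP, and map the modified sites by mass spectrometry. Meanwhile, order genes with the likely exposed cysteines changed to alanine or to residues found in homologs, plus a cysteine-free version as a gamble. Be wary of the conserved nucleotide-binding domain cysteine, since modifying it can impair activity.

Borrow label positions from published DnaK, BiP or Ssc1 FRET studies. A pair between the nucleotide-binding and substrate-binding domains reports docking, while one between the lid and the substrate-binding base reports opening. Make two or three pairs in parallel. A SUMO fusion expressed overnight at 18 °C often helps yield, and 100 to 200 µg is enough for labeling.

Reduce, desalt, and label 20 to 50 µM protein at pH 7.0 with a two- to threefold excess of each dye for about an hour on ice. Quench with DTT and purify by size exclusion. The background without your engineered pair should stay nearly unlabeled. Random dye placement is fine with alternating excitation on a confocal, which also spares you immobilization.

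Test basal and J-protein-stimulated ATPase on well-labeled protein, since unlabeled molecules can hide damage. I'd accept rates within about twofold of wild type, together with a clear FRET shift between ATP and ADP.

Aim for protein by week five and first histograms by week eight. If the cysteine variants fail, switch by week six:

- Use two click-reactive unnatural amino acids if essential cysteines keep labeling and you can scale up expression.
- Use ybbR or sortase tags if terminal or loop positions can report your motion, accepting coarser distances.
- Use an established DnaK reporter if your question concerns Hsp70s generally.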